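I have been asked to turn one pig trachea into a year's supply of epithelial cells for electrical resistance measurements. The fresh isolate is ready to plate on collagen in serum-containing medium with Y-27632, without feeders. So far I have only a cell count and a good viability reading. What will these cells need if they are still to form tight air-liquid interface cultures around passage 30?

My first decision is the incubator. Pig cells from below the trachea look healthy after long expansion in ambient oxygen, yet almost always detach during differentiation, whatever oxygen they then receive. I will therefore expand at 2% O₂ from today, then differentiate at ambient oxygen with Y-27632 still present.

The evidence is limited, and applying it to tracheal cells is plausible but untested. I will carry a parallel ambient flask and follow late-passage inserts from both for at least three weeks, checking attachment and resistance. Growth curves cannot settle this.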